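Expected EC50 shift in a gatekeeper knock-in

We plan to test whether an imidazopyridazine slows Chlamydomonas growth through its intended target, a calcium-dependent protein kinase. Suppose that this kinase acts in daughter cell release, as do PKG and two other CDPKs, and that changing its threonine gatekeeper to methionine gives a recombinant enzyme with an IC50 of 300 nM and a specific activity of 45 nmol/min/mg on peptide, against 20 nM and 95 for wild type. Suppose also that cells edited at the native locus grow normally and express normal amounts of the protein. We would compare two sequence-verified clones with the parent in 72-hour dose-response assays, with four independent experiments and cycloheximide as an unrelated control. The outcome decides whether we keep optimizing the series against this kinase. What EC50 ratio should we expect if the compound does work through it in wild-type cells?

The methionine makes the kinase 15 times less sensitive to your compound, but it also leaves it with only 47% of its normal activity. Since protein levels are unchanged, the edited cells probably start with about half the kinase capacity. Why, then, do they grow normally? Half may be plenty, in which case simple inhibition predicts a shift of up to about sevenfold, or 15 times 0.47. But PKG and two other CDPKs act in the same release step, and the edited cells may be leaning harder on one of them. Their ATP sites are related, so your compound could inhibit that backup too. The clones would then have gained a resistant enzyme while becoming more dependent on a sensitive one, which could cancel the shift or reverse it, even if your kinase is the real target in the parent. Both clones would probably share that dependence, and cycloheximide would not reveal it.

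There is thus no dependable ratio. It could be a few fold, near one or below one. Run the comparison and take a specific increase as support, but do not drop the series for lack of one. Before deciding, measure the compound against the other three kinases, and test whether the clones are hypersensitive to a selective inhibitor of any that it hits.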